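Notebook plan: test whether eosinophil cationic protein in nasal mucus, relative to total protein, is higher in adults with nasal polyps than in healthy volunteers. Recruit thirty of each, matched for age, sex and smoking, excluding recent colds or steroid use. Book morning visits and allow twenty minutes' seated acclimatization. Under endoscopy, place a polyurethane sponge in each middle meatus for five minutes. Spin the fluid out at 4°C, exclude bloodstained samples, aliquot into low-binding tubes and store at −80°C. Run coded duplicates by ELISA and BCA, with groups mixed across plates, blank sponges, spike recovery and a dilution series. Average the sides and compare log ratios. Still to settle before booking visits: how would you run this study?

I start with what the sponge does besides collecting fluid. It rubs the mucosa and can provoke secretion or plasma leakage, perhaps more from polyps. However, five minutes is brief, placement is under direct vision, and bloodstained samples are excluded. Simple dilution by watery secretion should largely cancel in the ratio. Plasma protein leaking from inflamed tissue would enlarge the denominator, but that tends to work against the hypothesis, and the question is explicitly about the share of total protein.

Eosinophil cationic protein is strongly positive and sticky, so it could remain on the sponge, tube walls or mucins. Equal fractional losses would preserve the group comparison, while saturable binding could exaggerate it by depleting healthy samples most. Still, polyurethane generally releases secretions well, and abundant mucus proteins should compete for its surface. Low-binding tubes, spike recovery and a dilution series already address losses and matrix effects, so I see no specific reason to change the collector.

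Could handling release extra protein from eosinophils? Freezing intact cells would, but the fluid is spun out cold before storage, which should limit that contribution. Some release during collection remains possible, although it seems unlikely to create a large difference without underlying eosinophilic inflammation.

I also consider the BCA assay, since substances leaching from foam could reduce copper and mimic protein. The blank sponges would reveal that. No reducing agent is added to liquefy the mucus, and no anesthetic or decongestant spray is listed, so those sources of interference do not arise. Mixing groups across plates prevents plate differences from following diagnosis.

I would run the study as planned and book the visits. I am reasonably confident that the remaining risks are small or covered by the existing checks, and that a higher ratio would indicate enrichment of this protein in the recoverable mucus of people with polyps.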